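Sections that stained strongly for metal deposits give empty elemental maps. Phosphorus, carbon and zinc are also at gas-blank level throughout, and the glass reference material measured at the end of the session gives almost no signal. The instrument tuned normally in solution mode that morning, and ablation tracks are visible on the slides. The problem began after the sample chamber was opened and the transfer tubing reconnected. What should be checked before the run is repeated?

Check the transfer line first, because the ablated material is almost certainly not reaching the plasma. The tracks show that the laser fires, the tune shows that the spectrometer was working, and the blank glass rules out the tissue as the cause.

The likeliest fault is a loose or misconnected tube. Trace the line from the cell outlet through the argon mixing piece to the torch, confirming that inlet and outlet are not swapped and that the spray chamber has not been left connected instead. Reseat the fittings with the plasma off. Next, inspect the chamber O-ring for pinching or debris, then check that the helium is on and the valves have returned from purge or bypass to online. Finally, look for a kink or blockage, and replace any suspect tubing.

To locate the fault quickly, run the manufacturer's leak test and compare the helium flow at the cell outlet and at the torch end, with the line disconnected from the torch. Low flow at both points implicates the supply, chamber seal or valves, while a loss between them implicates the line. If flow is intact, check the injector connection and confirm that the laser gas settings were loaded. Failing that, fit one new length of tubing from the cell to the mixing piece to bypass any accessories.

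Purge the chamber thoroughly before putting it online, since air can extinguish the plasma. Then ablate a line on the glass while watching the live signal, which should rise within seconds. With NIST 612, aim for your usual sensitivity, a uranium to thorium ratio near one and thorium oxide below about 0.5%. Confirm phosphorus and zinc on spare tissue before committing a good section.

The empty maps say nothing about metal content, and fully ablated areas will need adjacent sections. In future, measure the glass at the start and after every chamber opening.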